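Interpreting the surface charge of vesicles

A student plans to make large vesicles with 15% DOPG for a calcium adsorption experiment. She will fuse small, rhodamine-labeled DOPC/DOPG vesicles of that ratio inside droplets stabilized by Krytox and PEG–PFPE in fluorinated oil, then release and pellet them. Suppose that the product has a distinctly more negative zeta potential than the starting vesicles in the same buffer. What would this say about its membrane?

Such a reading probably reflects extra DOPG. This workflow retains DOPC and rhodamine-PE roughly a third as well as DOPG, enough by calculation to more than double the DOPG share. Describing the product by its recipe therefore understates its anionic lipid content. However, leftover Krytox is also anionic and could move the reading in the same direction, so zeta potential cannot be converted into a lipid ratio.

The ratio is established by LC-MS/MS of the input and the product, each containing EquiSPLASH standards at 0.05 μg/mL per lipid. Each lipid's standardized signal in the product is divided by that in the input, and the quotients are normalized to DOPG. Multiplying the starting fractions by these relative retentions and rescaling to 100% gives the finished composition.

If it is off target, the first adjustment to try is to divide each desired fraction by its retention and rescale, which here suggests about 5.5% DOPG. Because retention and fusion may change with the mix, the student should make one pilot and measure its composition, diameter and particle count before beginning the calcium work.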